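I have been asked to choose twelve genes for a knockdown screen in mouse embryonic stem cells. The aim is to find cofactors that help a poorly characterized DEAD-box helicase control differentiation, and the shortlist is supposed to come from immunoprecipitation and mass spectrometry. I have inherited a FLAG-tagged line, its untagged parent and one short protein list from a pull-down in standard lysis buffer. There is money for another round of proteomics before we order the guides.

The natural first move would be to lengthen that list with a motif II E→Q mutant, since that traps Vasa complexes. But nobody has validated it for our enzyme. Such a mutant can stop hydrolyzing ATP and grip RNA while binding a protein partner less well than wild type does. Any cofactor I lose here will never get a guide, and no care in the screen will bring it back.

I will keep the full-length wild-type bait and work on the lysis instead. Turnover releases substrates and needs magnesium, so removing magnesium might preserve what the cells have already assembled.

First I need to check that our FLAG beads tolerate reductant. Then I will lyse in 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, leaving out magnesium and ATP. Binding will take an hour at 4°C, followed by three washes with EDTA still present.

Can I trust that buffer alone? I cannot, because the evidence for it is narrow and some cofactors bind only with nucleotide. My pilot needs two more arms, one with 5 mM magnesium acetate replacing EDTA and one with magnesium plus AMP-PNP. With no trusted partner to blot, I will look on a silver-stained gel for bands missing from the untagged parent. If a candidate emerges, I can compare its blot signal per unit of recovered bait. Any mutant would have to win that same test.

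Nucleotide can also drive partners off, so I will submit samples with and without it and draw candidates from both. For anything involving ribosomes, I must rely on the magnesium samples, and later activity assays will need magnesium too.

Before ordering guides, I will check the leading hits by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified helicase. A longer list could simply contain more background.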